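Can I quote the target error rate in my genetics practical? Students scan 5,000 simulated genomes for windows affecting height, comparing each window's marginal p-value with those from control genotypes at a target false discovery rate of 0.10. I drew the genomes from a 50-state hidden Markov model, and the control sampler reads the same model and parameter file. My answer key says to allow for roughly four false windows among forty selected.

Yes, as a rough allowance. Hidden Markov knockoff controls can exceed the target with marginal p-values on real genomes, even for common variants, plausibly because the fitted model misses correlations that carry causal signal into null windows. That is when you would turn to sequential regression knockoffs and validate them with your score. Your genomes, however, come from exactly the model your sampler uses, so the knockoffs preserve those correlations by construction. Run the standard filter and keep your answer, explaining that 0.10 bounds the average false fraction across repeated runs.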